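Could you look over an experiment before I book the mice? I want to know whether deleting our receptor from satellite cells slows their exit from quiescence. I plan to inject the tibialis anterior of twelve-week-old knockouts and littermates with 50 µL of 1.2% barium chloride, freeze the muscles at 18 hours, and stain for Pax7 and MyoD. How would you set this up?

Change the injection to 10 µL of 1.2% barium chloride in sterile demineralised water. At 18 hours, 50 µL leaves far fewer detectable satellite cells, so you would be comparing heavily depleted populations. Either the extra fluid or the extra barium could be responsible, and 10 µL reduces both. Even then, expect to lose about half the count. Include uninjured muscles of both genotypes, and report absolute counts beside MyoD percentages. Small injections can spare patches whose cells may remain quiescent, so section at several levels and score damaged and spared regions separately.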